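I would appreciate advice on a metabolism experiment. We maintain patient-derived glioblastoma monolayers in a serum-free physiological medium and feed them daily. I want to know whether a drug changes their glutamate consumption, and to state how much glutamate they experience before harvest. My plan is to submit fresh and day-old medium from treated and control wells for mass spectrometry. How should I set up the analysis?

Move most of your sampling to just after the feed. These cells can take up glutamate as astrocytes do, removing the roughly 100 µM supplied within about 3 hours. By the next day, both groups may have used everything and would look identical even if the drug doubled uptake.

1. Collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, including from wells without cells.
2. Correct for changes in those wells and fit the initial straight decline. Keep several points well above the detection limit, and make sure that omitting the last barely alters the slope.
3. Compare groups using uptake (nmol/hour/mg) = fall (µM/hour) × volume (mL) ÷ protein (mg). An exhausted sample gives only a lower bound.

For exposure, provisionally assume 100 µM at feeding, an interpolated 30 to 60 µM at 1 hour, and almost none from 3 hours onward. Your harvest would then follow about 21 hours with little extracellular glutamate. Not every laboratory sees such fast clearance, so let your own curve settle it.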